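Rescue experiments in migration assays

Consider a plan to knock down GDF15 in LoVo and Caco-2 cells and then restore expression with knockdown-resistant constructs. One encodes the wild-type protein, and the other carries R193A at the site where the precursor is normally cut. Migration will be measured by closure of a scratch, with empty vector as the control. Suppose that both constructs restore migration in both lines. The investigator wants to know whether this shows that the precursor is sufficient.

That conclusion holds only if the mutant supplies precursor with negligible mature protein, and this must be shown separately for each host. In LoVo, as in SW480 and HCT116, R193A raises precursor and lowers mature GDF15 in the medium, although the reduction may fall short of a complete block. In Caco-2, the same mutant still yields a mature-sized band. Where mature protein is present, a rescue could come from either form, and the construct cannot distinguish them.

The routine expression control, a lysate blot, does not resolve the matter. These cells contain almost exclusively precursor even when they express wild-type GDF15, because the mature form is found mainly in the medium. The appropriate control has four steps.

1. Place the same C-terminal tag on the wild-type and mutant rescue constructs, and express them side by side in each knockdown line.
2. Collect the conditioned media, and run each line's wild-type and mutant samples together on one reducing blot.
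3. Probe for the tag. A knockdown can leave some endogenous GDF15, which an antibody against the protein itself would also detect.
4. Find the mature band in the wild-type lane and inspect that position in the mutant lane. A band in both shows that the mutation blocks processing incompletely in that line.

When the band remains, an inexpensive first thing to try is a scan for backup convertase motifs, in which two arginines are separated by two residues. The scan should cover the entire precursor, since such motifs can lie within the mature domain, as one does at residues 209–212. A match identifies a possible site without showing that the cells use it.

Each line is then judged on its own blot. Where the mutant yields negligible mature protein, treat it as a precursor-only rescue. Where the band persists, or the blot has not been run, write that R193A restores migration and omit the claim that the precursor is sufficient.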